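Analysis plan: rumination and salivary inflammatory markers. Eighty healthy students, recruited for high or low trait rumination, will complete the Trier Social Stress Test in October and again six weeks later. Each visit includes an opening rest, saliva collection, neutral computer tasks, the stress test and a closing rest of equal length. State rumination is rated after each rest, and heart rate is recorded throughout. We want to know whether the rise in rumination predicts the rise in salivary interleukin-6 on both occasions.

Before relating the two responses, we will establish whether each visit induced rumination. On repetition, reliable increases over the opening rest may occur in only a few percent of participants, even while heart rate climbs. Power simulations will therefore include zero and negative mean changes.

We will add a rating immediately before the stress instructions, since scores can drift down during the preliminaries and conceal a later rise. The opening rating stays because, like the closing one, it follows rest.

For each baseline, visit and trait group, we will calculate individual reliable change as (post − pre) / (SD × √(2 × (1 − r))), using the baseline standard deviation and scale reliability, with the same denominator at both visits. Values above 1.96, below −1.96 and in between will be counted separately.

If second-visit increases are near the chance rate of 2.5% and the mean does not rise against either baseline, conclusions about induced rumination will rest on October's data. Because our expectations come from limited evidence under a different protocol, we will pilot both exposures.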